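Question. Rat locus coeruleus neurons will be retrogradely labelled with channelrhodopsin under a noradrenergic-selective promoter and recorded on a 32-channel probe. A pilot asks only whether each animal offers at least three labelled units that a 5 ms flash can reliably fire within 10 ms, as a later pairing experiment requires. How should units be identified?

Model answer. The conventional test sets a fixed deadline for spikes, and fixed limits tend to exclude real but atypical cases. A sequence analysis program, for example, loses true bacterial mutations by discarding every call that it labels as mixed. Here, weakly expressing neurons may need 0.1–1 s of light, so a deadline can undercount labelled cells. Laboratories differ on this, and anyone taking a census should check it.

However, that loss matters only if the rejected cells belong in the answer. A neuron that needs prolonged light cannot serve in the pairing experiment, so recovering it would leave the count unchanged. Deliver 5 ms flashes and count units that fire reliably within 10 ms with waveforms matching their spontaneous spikes.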